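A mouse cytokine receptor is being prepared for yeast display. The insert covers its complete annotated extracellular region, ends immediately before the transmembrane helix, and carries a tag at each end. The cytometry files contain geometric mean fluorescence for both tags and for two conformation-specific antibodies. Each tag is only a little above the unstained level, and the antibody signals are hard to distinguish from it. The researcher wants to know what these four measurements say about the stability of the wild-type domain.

Start with what produces each signal. Let D be the number of fusions reaching the surface, L the fraction that are full length, and F the fraction folded. Above background, the N-terminal signal scales roughly with D, the C-terminal signal with D × L, and conformational binding with D × F.

Both D and F depend on everything cloned. Because annotations mark membrane topology, the insert can include a short hydrophobic segment between the fold and the helix. Such a segment, like a retained signal peptide, can sharply reduce both tags and leave almost no antibody binding, probably through aggregation and intracellular retention. One construct therefore cannot separate a poor boundary from a poor fold.

To separate them, hold the domain constant and remove the segment, provided it contributes no structure or needed epitope. Over three independent inductions, calculate for each stain:

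R = untrimmed geometric mean ÷ trimmed geometric mean.

If both tag ratios are well below one, D fell. A smaller antibody ratio suggests that F also fell. A low C-terminal ratio alone points to truncation. Weak binding that persists after display recovers implicates the fold. The segment effect rests on one protein, so measure R for each target.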